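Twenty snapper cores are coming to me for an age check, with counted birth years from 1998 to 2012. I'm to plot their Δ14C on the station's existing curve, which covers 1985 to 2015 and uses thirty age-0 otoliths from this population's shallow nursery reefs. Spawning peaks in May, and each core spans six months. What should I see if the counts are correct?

I'm inheriting a calibration, and those can impose their source's quirks on new material. A neat coral series can sit above local fish, even beside a river, so that cores matching it yield ages that are too low.

That requires the reference and the samples to record different things, though. This curve comes from known-age fish of the same population, in the same nurseries, over the relevant years. It already shows what my cores should contain.

I'll use it directly, dating each core three months after its May birth. Correct counts should scatter evenly about the line, mostly within its 95% prediction intervals.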